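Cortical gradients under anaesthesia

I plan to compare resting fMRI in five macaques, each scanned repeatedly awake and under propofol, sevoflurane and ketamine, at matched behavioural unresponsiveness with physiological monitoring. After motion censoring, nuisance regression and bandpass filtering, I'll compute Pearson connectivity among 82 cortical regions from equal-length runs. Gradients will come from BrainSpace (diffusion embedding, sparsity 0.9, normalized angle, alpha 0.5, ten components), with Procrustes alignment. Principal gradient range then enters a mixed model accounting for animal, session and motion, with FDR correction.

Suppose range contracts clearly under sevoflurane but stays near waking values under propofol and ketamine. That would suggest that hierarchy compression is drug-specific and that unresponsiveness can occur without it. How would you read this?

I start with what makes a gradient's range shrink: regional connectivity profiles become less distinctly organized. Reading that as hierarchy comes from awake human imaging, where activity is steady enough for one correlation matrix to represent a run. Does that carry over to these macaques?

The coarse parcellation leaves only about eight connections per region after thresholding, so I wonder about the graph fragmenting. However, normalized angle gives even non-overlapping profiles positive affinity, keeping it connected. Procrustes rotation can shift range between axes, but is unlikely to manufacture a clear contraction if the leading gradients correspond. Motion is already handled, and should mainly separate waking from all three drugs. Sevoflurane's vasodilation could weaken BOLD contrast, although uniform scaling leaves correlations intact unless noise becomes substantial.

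Unsteady activity might add to sevoflurane's effect, but even with perfectly steady runs, could I trust the two null results? The feature that keeps the graph connected also flattens it: unrelated profiles score 0.5, and half-overlapping ones only about 0.67. Keeping eight connections also discards all the weaker links, which propofol or ketamine might well reorganize. Range could therefore stay near waking values because these settings are insensitive to what those drugs change.

I would not yet conclude that compression is drug-specific or that unresponsiveness occurs without it. First rerun all conditions with normalized angle at 50% and 90% density, and with a cosine kernel at 10%, raising that density for every scan if any graph fragments. Report each variant's standardized effects against waking under the same settings. The dissociation is credible only if it persists across them.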